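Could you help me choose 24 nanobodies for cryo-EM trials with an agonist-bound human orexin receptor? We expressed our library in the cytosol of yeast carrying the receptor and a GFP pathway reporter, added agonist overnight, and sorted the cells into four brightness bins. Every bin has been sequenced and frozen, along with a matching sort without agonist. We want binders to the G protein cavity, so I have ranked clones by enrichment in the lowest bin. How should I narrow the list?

Reopen the ranking first, because your best stabilizers could be in the highest bin. Below reporter saturation, output fold change is roughly surface receptor fold change multiplied by the fraction of signaling retained per receptor. Human receptors often traffic poorly in yeast, and a coexpressed stabilizer can apparently deliver enough extra receptor to outweigh its competition with G protein. Output can rise twofold to more than tenfold, although other pairs show inhibition.

Titrate agonist on any known binders and an irrelevant nanobody in your library vector. Compare background-subtracted output at zero and maximal agonist, and follow the direction the binders show. Without known binders, shortlist the two extreme bins separately.

Keep bright candidates only if they sit at control baseline without agonist. Retransform them and look for a reproducible gain of about twofold, adjusted for control scatter. Before making grids, test candidates from either bin against an unrelated receptor and for increased agonist affinity.

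Enhancement evidence comes from a few related nanobodies on one mutant receptor, and chaperoning is inferred from correlation. Measure surface receptor with and without your finalists to check.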